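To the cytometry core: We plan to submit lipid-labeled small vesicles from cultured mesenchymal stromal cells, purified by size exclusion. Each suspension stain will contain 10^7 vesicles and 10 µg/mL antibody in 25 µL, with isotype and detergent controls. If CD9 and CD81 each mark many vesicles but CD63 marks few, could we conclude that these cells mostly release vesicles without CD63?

Not from those tubes alone. You would be treating an unlabeled particle as one that lacks the target, after trying just one reaction size. Labels can miss much of what is there despite being in calculated excess, and they need not all miss to the same degree. Your controls guard against false positives, and say nothing about positives that go unseen.

Melanoma vesicles give a concrete reason for caution. At your input and concentration, their CD63-positive percentage is around four times lower in 25 µL than in 100 µL, whereas CD9 and CD81 stay put. The mechanism is unknown, and the evidence is limited to one line and one antibody per marker. For stromal vesicles it is therefore only a suspicion, but it would produce exactly the pattern you describe, and you would report a staining shortfall as biology.

Please test volume and input for each of your antibodies first. Send one preparation stained in both 25 and 100 µL, at 2.5 × 10^6 and 10^7 vesicles, across 2.5–20 µg/mL antibody, with isotypes at each concentration. A concentration series alone won't do, because doubling the dose can leave the undercount in place. If the small reaction is at fault, the CD63 percentage should climb with more volume or fewer vesicles. Base your claim on a condition where neither change, nor added antibody, lifts it further.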